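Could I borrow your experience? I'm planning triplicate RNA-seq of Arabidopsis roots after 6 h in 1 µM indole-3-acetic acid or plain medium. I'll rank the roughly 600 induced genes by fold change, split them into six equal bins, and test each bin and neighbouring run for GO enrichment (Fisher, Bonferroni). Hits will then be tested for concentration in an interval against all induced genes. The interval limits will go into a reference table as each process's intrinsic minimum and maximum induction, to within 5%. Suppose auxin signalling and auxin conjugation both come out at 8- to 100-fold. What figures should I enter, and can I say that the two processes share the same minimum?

At first glance, you'd enter 8 and 100 for both and call the minimum shared. But where do those numbers come from? Your intervals can only end at bin edges, about 100 genes apart. Processes starting at, say, 7-fold and 10-fold could both land on 8, and 100 may just be your most induced gene. Using five or eight bins could easily move the lower limit by much more than 5%.

So I wouldn't enter any intrinsic limits or claim a shared minimum. Report both as enriched among genes induced 8- to 100-fold at this dose and time, vary the binning, and tabulate each process's actual gene fold changes with confidence intervals.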